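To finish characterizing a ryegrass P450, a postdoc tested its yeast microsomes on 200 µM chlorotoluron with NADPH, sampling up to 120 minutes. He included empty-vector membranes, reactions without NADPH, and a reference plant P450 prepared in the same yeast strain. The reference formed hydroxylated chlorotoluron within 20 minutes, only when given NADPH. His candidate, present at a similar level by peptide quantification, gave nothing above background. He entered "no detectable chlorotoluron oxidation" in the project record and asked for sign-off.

The reference enzyme was tested on chlorotoluron itself, and that settles how to read this run. Its NADPH-dependent product shows that microsomes from this strain, under these reaction conditions, support oxidation of the herbicide in question, and that the product survives the workup and is detected.

I would have withheld approval if the reference had been given a different herbicide, or if expression were his only supporting evidence. With substrates such as pinoxaden and clodinafop, membranes can appear inactive even though the corresponding cultures form some product. A microsomal negative on an unvalidated substrate therefore needs a 24-hour feeding experiment beside empty-vector yeast.

His substrate is validated in microsomes by the run itself, so that extra experiment is not required. He also used a high herbicide concentration, allowed time for weak activity to appear, and had comparable amounts of the two enzymes. The ordinary interpretation holds. I approve the entry as a negative under the stated conditions, and he can file the chromatograms and close this part of the project.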